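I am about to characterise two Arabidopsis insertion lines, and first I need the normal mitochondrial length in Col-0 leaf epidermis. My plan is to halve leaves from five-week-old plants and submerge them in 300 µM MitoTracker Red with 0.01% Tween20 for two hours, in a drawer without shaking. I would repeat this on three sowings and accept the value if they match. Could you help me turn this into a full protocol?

The most important change is to take your baseline from fresh, unstained reporter leaves. The treatment you describe makes mitochondria measure longer than they do in such leaves. Matching sowings would not reveal that, because each would receive the same treatment.

Start by obtaining Col-0 with a mitochondrial reporter, such as the matrix marker SHMT-roGFP2. Cross or transform it into both insertion lines as well, since every line you compare will need it. Grow the plants together and choose leaves of the same age.

Set up the microscope before you cut anything. Take one leaf, mount it without soaking, and finish imaging in under four minutes. Trace mitochondria with the filenames coded, and calculate a mean for each plant.

The dye might alter membrane potential or bind nonspecifically, or the submerged tissue might run short of oxygen. Neither explanation has been tested, but fresh reporter leaves avoid the problem either way.

If you need dye-based lengths too, validate them first. Decide what difference in length would matter to your conclusions. Divide matched reporter plants into three groups: freshly mounted, stained, and soaked identically with only the dye omitted. Measure them blind, using the dye channel for the stained group and the reporter channel for the others.

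Keep a staining protocol only if stained and fresh lengths agree closely enough to rule out your chosen difference. A match between the two soaked groups will not do, as both could be elongated. If soaking without dye increases length, try a shorter or aerated soak. If only the stained group is longer, try less dye. Repeat the comparison after any adjustment, even a drop to the usual nanomolar doses.

Begin the crosses now, and measure the Col-0 baseline in fresh reporter leaves while you wait.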